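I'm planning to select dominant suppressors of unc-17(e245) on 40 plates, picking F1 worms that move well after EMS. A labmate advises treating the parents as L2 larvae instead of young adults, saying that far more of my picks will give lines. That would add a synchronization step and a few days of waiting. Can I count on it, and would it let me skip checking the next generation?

Yes, you can count on it. In this selection, F1 candidates nearly always transmit suppression when their parents were exposed between L1 and L3. When the parents were exposed as young adults, most fertile candidates yield no line, however well they move. That difference easily repays a few days of waiting.

Collect eggs by bleaching and leave them in M9 overnight. Put the arrested hatchlings on food, and when they reach L2, give them 4 hours in 0.05 M EMS. Wash them and share them among your 40 plates. Mutant siblings are common after early treatment, so record where each pick came from and credit each plate with at most one independent line.

Keep the check of the next generation, which you have to grow anyway to establish a stock. Let every candidate self on a separate plate. Usually about three-quarters of its progeny will be suppressed, and occasionally all of them will. Save both kinds, and throw out the rare candidate whose offspring are all uncoordinated.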